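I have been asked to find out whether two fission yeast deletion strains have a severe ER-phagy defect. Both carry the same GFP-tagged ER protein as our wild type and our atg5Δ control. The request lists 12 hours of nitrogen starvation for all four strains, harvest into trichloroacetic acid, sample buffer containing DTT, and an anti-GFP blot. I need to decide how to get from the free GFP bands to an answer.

Seeing DTT and starvation on one page reminds me of when cleavage misleads. Free GFP requires both arrival in the vacuole and proteolysis there, so ranking living cells treated with DTT against starved cells is unsafe. In fission yeast, DTT can give less cleavage alongside more autophagosomes with membrane cargo, going by one comparison that did not match strains or timing.

Here, though, the DTT is in the sample buffer. The cells are dead before they meet it, so it cannot alter either vacuolar digestion or autophagosome fusion during the experiment. Every culture gets the same starvation, and cleavage detects severe defects between genotypes within that treatment. The ordinary blot is right for this job.

First, I will grow all four strains to mid-log phase in the same minimal medium and take a starting sample of each. I will wash the remaining cells into nitrogen-free medium at equal densities and shake them for 12 hours at 30 °C.

Next, I will collect equal numbers of cells into trichloroacetic acid, break them with glass beads, and heat the recovered protein in sample buffer. I will run the extracts side by side, transfer them, and probe for GFP, using an unsaturated exposure as always.

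For each lane, I will subtract background and divide free GFP by the sum of free GFP and full-length reporter. I will average that fraction over our usual three independent cultures. Wild type should gain a clear free GFP band on starvation, and atg5Δ should show little or none.

Finally, I will score a deletion that stays near atg5Δ as severely defective in reporter turnover, and one that resembles wild type as having no severe defect. I will start the four precultures tonight and run the blot as requested.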